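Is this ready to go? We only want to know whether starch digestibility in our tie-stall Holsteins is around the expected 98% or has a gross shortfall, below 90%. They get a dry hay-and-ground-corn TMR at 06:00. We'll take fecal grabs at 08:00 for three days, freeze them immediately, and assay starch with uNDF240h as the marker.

Starch fermenting in the sample bag is the usual concern, and immediate freezing deals with it. Your unvarying collection hour also catches my eye, since it will preserve any error from a daily cycle. Fecal uNDF240h tends to dip 0–4 hours after feeding and peak near 12, probably because digesta travels unevenly. For fiber digestibility, that would call for sampling at hour 8, or at 12 and 24.

Your marker may well be low, but its error scales only the undigested fraction, which for starch is small. Even a marker reading a tenth too low would turn 98% into about 97.8%, nowhere near your cutoff. Nor is timing known to shift starch digestibility on such rations. Collect at 08:00 for three days as planned.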